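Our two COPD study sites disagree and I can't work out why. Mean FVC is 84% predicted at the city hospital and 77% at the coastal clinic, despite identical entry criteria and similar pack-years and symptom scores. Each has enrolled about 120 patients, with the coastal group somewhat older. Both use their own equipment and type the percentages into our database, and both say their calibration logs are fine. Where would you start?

I'd start by asking which reference equations each machine uses. You are collecting percentages calculated locally, so the same blow could give different numbers at the two sites. The older ECSC equations predict a lower FVC than GLI 2012, particularly in older people, and ECSC at the city hospital with GLI at the coast could account for the whole gap. Check any ethnicity adjustment too.

The quickest test is to have both sites enter the same dummy patient, say a 70 year old man of 175 cm, and send you the predicted FVC. Repeat for a woman. Then collect FVC and FEV1 in litres, age, sex and height for everyone, and recalculate centrally with one equation set. Pulling the original reports also lets you catch typing errors, such as entering the wrong column.

If the gap survives, look at how the tests are done. People with COPD empty slowly, so a site that stops at six seconds will record lower FVCs than one that coaches to a plateau or 15 seconds. Similar FEV1 with shorter expiratory times and higher FEV1/FVC at the coast would point to this. Have someone review about 20 curves per site blind, and retrain if needed. Confirm also that both report postbronchodilator values and measure height without shoes.

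Next, check the BTPS correction, since omitting it lowers both FEV1 and FVC by about 9% while syringe checks still pass. Sending two or three healthy staff to blow at both sites will expose an equipment difference of that size.

If all of that agrees, the difference may be real. Percent predicted doesn't fully remove age effects, and older patients may have more air trapping, so compare z scores adjusted for age, sex and BMI, and keep site in your main analysis. From now on, have the database take litres and calculate the percentages itself.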